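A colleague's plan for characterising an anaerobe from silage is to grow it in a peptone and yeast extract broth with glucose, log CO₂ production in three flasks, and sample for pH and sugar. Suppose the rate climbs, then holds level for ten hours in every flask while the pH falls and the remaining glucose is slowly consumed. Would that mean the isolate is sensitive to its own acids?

Most people would add buffer first, but falling pH doesn't identify the limit. In yeast extract, tryptone and fructose medium, *Clostridium ljungdahlii* gives this same reproducible pattern because it lacks iron, so check that risk in your isolate. Split one actively growing preculture into duplicates with and without 20 µM iron(II), and follow OD, pH and glucose to the end. An earlier finish or higher OD points to iron shortage. If nothing changes, test buffering, product inhibition and other nutrients. Run the iron comparison before calling the isolate acid-sensitive.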